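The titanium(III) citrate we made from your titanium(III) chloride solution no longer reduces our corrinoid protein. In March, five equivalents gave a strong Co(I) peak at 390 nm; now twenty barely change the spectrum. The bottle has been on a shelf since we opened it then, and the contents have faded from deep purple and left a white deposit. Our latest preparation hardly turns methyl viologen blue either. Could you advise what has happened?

Your titanium(III) chloride has almost certainly been oxidised by air since opening. The purple colour is Ti(III), and the white deposit is hydrous titanium dioxide. The weak viologen response confirms that the reductant is at fault.

Replace the bottle, as adding more will mainly add acid and Ti(IV). Under nitrogen or argon, mix fresh stock with at least two equivalents of oxygen-free sodium citrate, then neutralise with sodium carbonate, allowing for foaming. Check the final assay pH, ideally 7.5 to 8, since acidity weakens the reductant.

The preparation should turn methyl viologen deep blue immediately. If it does but the protein still resists reduction, check for oxygen leaks and try a fresh protein aliquot.

Divide the new stock into crimp-sealed vials under inert gas, and prepare the citrate fresh.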